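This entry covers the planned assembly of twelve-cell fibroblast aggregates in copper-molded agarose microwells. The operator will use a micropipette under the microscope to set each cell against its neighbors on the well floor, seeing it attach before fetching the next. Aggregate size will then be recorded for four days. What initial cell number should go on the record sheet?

A delivered count equals the starting count when every cell reaches the aggregate. Cells left to settle in copper-molded agarose can lodge on the walls for days, but here each one is seen joining the cluster.

1. Tally the cells as they attach, because this directly counts the founders.
2. Keep the usual wells, because placed cells bypass the walls, whatever their condition.
3. Note the assembly time, so that growth has a defined origin.
4. Enter twelve as the starting number with no deduction, because all twelve arrived.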